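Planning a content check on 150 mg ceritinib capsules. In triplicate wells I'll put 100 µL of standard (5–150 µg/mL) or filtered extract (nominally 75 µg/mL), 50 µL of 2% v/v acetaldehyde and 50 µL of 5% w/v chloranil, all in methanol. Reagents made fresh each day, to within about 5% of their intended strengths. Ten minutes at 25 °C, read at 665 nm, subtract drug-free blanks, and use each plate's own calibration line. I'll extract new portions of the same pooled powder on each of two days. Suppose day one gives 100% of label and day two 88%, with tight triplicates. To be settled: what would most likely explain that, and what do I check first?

Could reagent strength explain it? Each well holds roughly 13 nmol of drug against nominally 10 µmol or more of each reagent, so a 5% change leaves a huge excess. Any effect on reaction rate is shared by that plate's standards and cancels. Tight triplicates argue against random pipetting error, but wells from one extract do not test its preparation. A 12% gap needs something that affects extract and standards differently, and pooled powder makes a true content change unlikely.

The likeliest cause is a preparation error, particularly incomplete extraction, or else weighing, dilution or a wrong standard stock. First check the weights and dilutions, then re-extract independent portions against freshly weighed standards.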